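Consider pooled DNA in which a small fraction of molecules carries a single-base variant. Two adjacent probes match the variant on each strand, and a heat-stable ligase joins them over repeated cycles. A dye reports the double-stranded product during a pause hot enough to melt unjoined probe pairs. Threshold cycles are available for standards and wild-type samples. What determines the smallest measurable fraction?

Every joined product becomes a template, so growth is exponential and the threshold cycle follows Ct = a + b × log10(f), where f is frequency and b is negative.

False products grow too, giving wild-type samples a mean Ct of m with standard deviation s. A distinguishable sample must cross by m − k × s. Substitution gives

limit = 10^((m − k × s − a)/b),

with k = 3 for detection and 10 for quantification.

If background arrives d cycles earlier, with everything else unchanged, the limit multiplies by 10^(−d/b). At 1.8-fold growth per cycle, two cycles cost about threefold, with no warning from the slope.

Ten extra seconds of fluorescence reading can be enough to do this. Melting temperature marks a midpoint, so probes still pair transiently 5–10°C above it, and ligase apparently seals some.

Therefore, make the pause as brief as reliable acquisition permits. Design one probe per strand to melt at 65–67°C and its partner at 69–70°C, with the product at least 10°C higher. The mechanism is unproven and magnitudes will vary, so recalculate both limits for each timing from standards and about 25 wild-type samples.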